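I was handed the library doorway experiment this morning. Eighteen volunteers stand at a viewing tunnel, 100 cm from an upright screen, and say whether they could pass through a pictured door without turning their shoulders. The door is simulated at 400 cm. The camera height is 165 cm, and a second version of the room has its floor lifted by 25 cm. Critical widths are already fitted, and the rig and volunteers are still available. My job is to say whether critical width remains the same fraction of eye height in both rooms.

I could divide by 165 and 140 cm, but that assumes everyone feels their eyes to be level with the vanishing point. Experienced eye height can be off by a quarter or so in either direction, depending on the scene, so I can't borrow a correction. Worse for this comparison, perceived eye level can follow the floor up. If it rose 10 cm, my 25 cm manipulation would amount to only 15, and perfect scaling would look like partial failure.

So I need a measured denominator for every volunteer in each room. With the passability trials finished, I'll put them back at the tunnel in exactly the same stance and position, with the door held at 90 cm. They'll slide a thin horizontal line to where their eye level seems to be. I'll average eight settings per room, four starting at the top and four at the bottom, with scenes in random order. Blank-screen settings will show any bias that has nothing to do with the library.

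Next I'll measure h on the screen, from the door base up to the mean setting, taking care to use the lifted base for the lifted floor. Subjective eye height is H = hD/d. With door distance D = 400 cm and screen distance d = 100 cm, that is 4h. I'll also log each setting's offset from the vanishing point, since the line may go up even while H goes down.

For each critical width A, in centimetres, I'll calculate both A/H and A over geometric height. Then I'll put confidence intervals on the within-person differences between rooms, which scaling predicts to be zero. I'll also divide the proportional change in A by the proportional change in each height, looking for a value of one.

Both ratios go in the report. Subjective scaling has only thin support, and a wide interval covering zero won't establish it. If A/H still shifts, other size cues, such as the carpet texture, may be contributing.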